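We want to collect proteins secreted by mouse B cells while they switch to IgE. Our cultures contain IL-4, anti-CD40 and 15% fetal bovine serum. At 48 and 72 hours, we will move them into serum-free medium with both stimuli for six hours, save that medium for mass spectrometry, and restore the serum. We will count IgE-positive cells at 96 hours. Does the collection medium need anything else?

Add corticosterone, starting at 100 ng/mL, during both collections. Serum provides glucocorticoid activity that promotes IgE switching, and even these brief absences reduce it despite continued stimulation. The pure steroid replaces that activity without protein, whereas B-27 would flood your spectra with albumin. First divide one preparation among uninterrupted serum, plain collection medium and several steroid doses, with equal washes and solvent. Use the dose that brings IgE back to the uninterrupted level. Judge this by IgE itself, because IgG1 can look fine in an inadequate medium.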